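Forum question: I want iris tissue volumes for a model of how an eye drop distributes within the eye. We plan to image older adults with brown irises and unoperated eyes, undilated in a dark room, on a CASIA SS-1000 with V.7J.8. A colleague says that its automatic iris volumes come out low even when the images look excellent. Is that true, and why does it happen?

Best answer: Yes, it is true. The outline stops short of the root on almost all slices and misses the pupil margin on roughly half or more. On average you get about 3 µL, or 7-10%, less than an expert would trace, while chamber volume is only about 1% high.

Why the outline stops there is less clear. Pigment attenuates the beam, which might leave the edges too faint to detect, or the program might simply define the boundary differently from a person. Some of the difference could also come from experts drawing generously around a root that is hard to see.

For your model, a given amount of drug divided by a smaller volume gives a higher concentration. Adding 3 µL yields only a ballpark figure, since individual eyes lose very different amounts.

Go through all 128 slices in the editor. Bring the iris to the ciliary body and the pupil edge, shift the recess to the angle's apex, and tidy the back of the iris and front of the lens. Then recompute, and put those volumes into your model.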